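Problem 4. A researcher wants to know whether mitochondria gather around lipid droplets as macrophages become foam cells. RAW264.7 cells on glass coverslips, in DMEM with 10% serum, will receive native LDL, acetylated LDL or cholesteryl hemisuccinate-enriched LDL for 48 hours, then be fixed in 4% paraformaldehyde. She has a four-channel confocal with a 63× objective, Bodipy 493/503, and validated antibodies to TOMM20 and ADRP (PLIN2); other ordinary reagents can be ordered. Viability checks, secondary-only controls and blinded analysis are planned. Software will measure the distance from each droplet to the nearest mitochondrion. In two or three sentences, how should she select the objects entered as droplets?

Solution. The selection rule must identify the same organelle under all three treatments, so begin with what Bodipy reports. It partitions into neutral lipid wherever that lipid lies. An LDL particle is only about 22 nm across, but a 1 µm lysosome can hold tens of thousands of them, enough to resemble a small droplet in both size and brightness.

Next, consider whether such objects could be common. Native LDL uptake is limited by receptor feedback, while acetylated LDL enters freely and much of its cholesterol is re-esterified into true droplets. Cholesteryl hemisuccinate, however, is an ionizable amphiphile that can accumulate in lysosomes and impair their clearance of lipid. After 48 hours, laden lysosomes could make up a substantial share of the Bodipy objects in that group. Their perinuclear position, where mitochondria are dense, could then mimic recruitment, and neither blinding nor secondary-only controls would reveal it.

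The spare channel, after Bodipy, ADRP and TOMM20, could mark lysosomes directly, so the question is whether ADRP makes that unnecessary. Lateral resolution is about 0.25 µm, so a rim shows that the protein is near the lipid without excluding a lysosomal membrane there too. Whether this misleads in practice could not be predicted, and the answer rests on a small amount of experimental data from such cells. After hemisuccinate loading, deposits that otherwise look endolysosomal can carry ADRP rings as complete as those on true droplets. The reason is unknown and not every laboratory agrees, so she should check it herself.

She should stain LAMP-2 in the fourth channel and enter only ADRP-bearing Bodipy objects that lack a LAMP-2 ring in single optical sections, with one threshold for all groups that leaves acetylated LDL droplets negative. She should count objects with both rings separately, which will show how far ADRP alone would have misled her.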